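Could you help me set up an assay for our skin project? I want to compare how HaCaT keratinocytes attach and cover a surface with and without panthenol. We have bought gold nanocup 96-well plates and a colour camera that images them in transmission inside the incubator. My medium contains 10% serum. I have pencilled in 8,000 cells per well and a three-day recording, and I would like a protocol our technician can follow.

The natural plan is to put a few cells on bare gold and let serum proteins anchor them, but this can leave little to measure. The sensor responds only to material very near its surface. With Caco-2, a positively charged polyethyleneimine (PEI) film tends to improve attachment and signal over bare gold, poly-L-lysine or collagen IV. Density matters too, since 10,000 cells or fewer read sparsely, while 20,000 read stably.

That advice rests on one line and one platform, and other groups have had mixed outcomes, so begin with a pilot.

1. Compare those coatings with bare gold using your keratinocytes. Titrate PEI across 0–1,000 µg/mL and select the lowest concentration giving a saturated signal, consistent replicates and healthy cells. Try densities on both sides of 20,000, scaled to your actual well area. Substitute your best values below.
2. Dispense 50 µL of sterile 100 µg/mL PEI into sample wells and blanks. Leave it for two hours at 37°C.
3. Rinse twice with sterile water, because PEI left in solution harms cells.
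4. Equilibrate with warm medium, with or without panthenol, and record the cell-free baseline. It must be taken now because coating and medium both alter refractive index.
5. Exchange the liquid for 100 µL of the same medium containing 20,000 cells.
6. Collect an image every 15 minutes for 72 hours.
7. Use sucrose standards to find the most responsive colour channel, which may be red. Subtract the mean cell-free background from each pixel in each frame, then plot covered area and amplitude.
8. Check that coated blanks remain flat, and use crystal violet to see whether any plateau is full coverage. Barrier formation needs a separate test.

Run both treatments in a few uncoated or collagen-coated wells as well, since it is unknown whether PEI hides treatment effects on attachment. If you later study adhesion to a particular matrix protein, coat with that protein instead.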